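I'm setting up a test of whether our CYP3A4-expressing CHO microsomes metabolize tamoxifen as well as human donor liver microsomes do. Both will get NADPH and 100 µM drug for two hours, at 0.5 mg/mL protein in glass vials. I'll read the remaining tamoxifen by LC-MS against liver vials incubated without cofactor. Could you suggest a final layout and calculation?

Read against those liver vials, active CHO microsomes could look inactive or even give negative turnover. Liver microsomes lose around half the tamoxifen without NADPH. CHO microsomes lose much less, for reasons nobody has established, so your subtraction would conceal their metabolism.

Set up triplicates of each preparation with and without NADPH, plus a microsome-free blank, and process them identically. Separate controls are already in use, although their advantage over shared ones hasn't been measured directly.

Work within each preparation. The percentage depleted is 100 × (parent without NADPH − parent with NADPH) / parent added. Mark any difference within replicate scatter as unresolved. Drug will still disappear, so list measured and nominal concentrations together.

Where background loss or scatter rivals depletion, assay metabolites against authentic standards and subtract whatever appears in the matching control. Those totals are lower bounds, and you should check product recovery in both preparations before comparing them.

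Add the three CHO vials without NADPH now, and calculate no CHO turnover until you have their readings.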